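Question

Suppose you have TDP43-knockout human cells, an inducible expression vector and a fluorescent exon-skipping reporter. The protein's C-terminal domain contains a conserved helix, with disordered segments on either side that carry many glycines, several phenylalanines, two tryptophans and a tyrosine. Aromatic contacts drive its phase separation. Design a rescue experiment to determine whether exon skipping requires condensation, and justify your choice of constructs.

Model answer

The experiment depends on removing one property by editing a region that may have several. Where activities share residues, an edit can harm more than one, and the whole loss is then charged to the intended target. For example, trimming a phosphorylated motif recognized by 14-3-3 proteins weakens binding but also hinders phosphorylation, so cell assays exaggerate the loss of affinity.

Here the tempting edit is to replace every aromatic outside the helix. Reporter skipping would fall almost as far as with the domain deleted, suggesting wrongly that it requires condensation.

Which residues carry the second job cannot be deduced, but for TDP43 it is known. The two flanking tryptophans support skipping even though condensation survives their replacement, so preserving the helix is insufficient. I would change only the phenylalanines in the disordered segments to serine, which prevents condensation and leaves splicing largely intact. A separate tryptophan mutant would show the converse. Alongside them I would run wild type, a domain deletion and an RNA-binding deletion, comparing condensation and skipping at matched nuclear concentrations, and then check endogenous exons at near-physiological expression.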